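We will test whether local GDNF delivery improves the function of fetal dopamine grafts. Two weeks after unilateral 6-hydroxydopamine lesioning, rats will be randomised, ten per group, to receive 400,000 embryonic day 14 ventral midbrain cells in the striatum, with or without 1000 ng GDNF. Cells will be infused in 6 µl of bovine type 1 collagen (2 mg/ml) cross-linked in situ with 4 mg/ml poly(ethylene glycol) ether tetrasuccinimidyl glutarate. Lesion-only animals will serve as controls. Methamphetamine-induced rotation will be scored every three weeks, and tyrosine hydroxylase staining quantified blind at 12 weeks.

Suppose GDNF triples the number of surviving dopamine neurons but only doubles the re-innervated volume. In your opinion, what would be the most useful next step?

My first question is whether tripled survival with doubled volume needs a special explanation. Axons from one deposit overlap, so extra neurons tend to thicken the innervation as well as extend it. If each neuron made the same amount of axon, I would get about 1.5 times the fibre density in twice the volume. That is an ordinary outcome.

Still, I wonder whether the collagen could be trapping axons. It would have to remain a barrier for weeks and hold back proportionally more fibres in the GDNF group, since both grafts receive it. At 2 mg/ml it is a soft, degradable matrix of the sort that neurites grow through. The cross-linker will slow its breakdown, but host proteases have twelve weeks to work, and expanded re-innervation shows that axons are getting out. I would not reformulate the gel on this evidence.

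The cross-linker can also react with GDNF's amines, tethering or inactivating some of it. Tripled survival tells me that plenty remained active. An early local dose may simply do more for survival than for later, distant growth.

Then I consider what methamphetamine contributes as a readout. It forces dopamine release, and fairly small grafts can abolish or even reverse the rotational bias. With 400,000 cells, both grafted groups could well reach full correction, hiding a real benefit of GDNF.

My next step would be to establish whether the extra innervation improves function, which is the aim of the study. I would compare the rotation time courses for earlier recovery and measure fibre density in the existing sections, especially in the dorsolateral striatum. I would also add drug-free stepping and cylinder tests before the animals are killed, or in the next cohort. The histology stands as a real GDNF benefit, and I would pursue wider GDNF delivery or multiple deposits only if poor coverage accompanies persisting motor deficits.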